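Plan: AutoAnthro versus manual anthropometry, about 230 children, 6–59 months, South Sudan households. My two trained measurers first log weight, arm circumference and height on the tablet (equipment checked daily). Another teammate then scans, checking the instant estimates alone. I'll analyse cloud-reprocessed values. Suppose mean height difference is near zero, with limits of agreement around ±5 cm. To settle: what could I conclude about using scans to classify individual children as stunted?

Let's start with what the scanner assumes. It fits a body model to depth images, which relies on a visible outline, a reasonably still child, manageable light and proportions like those it was developed on. In South Sudanese households, we may have bright sun, cramped rooms and thinner children. That could make errors depend on age or build, so we'd plot differences against both. But these errors are already inside our supposed limits, and a subgroup would need several times better agreement to change our answer.

Could the measurers copy the scanner and flatter the agreement? They would need to see its estimates before recording their own. Here they log first, someone else views the scans alone, and we analyse values reprocessed later, so we can dismiss that.

Could manual error explain the spread? Limits of ±5 cm imply a standard deviation of differences near 2.5 cm. If trained measurers contribute roughly 0.5 to 1 cm, subtracting variances still leaves about 2.3 to 2.5 cm for the scanner. One height-for-age z-score spans roughly 2 to 4.5 cm at these ages, so our limits represent about ±1 to ±2 z-scores, worst in infants.

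We would conclude that scans cannot replace manual measurement for classifying individual children as stunted. A child truly at −2.5, with 3.5 cm per z-score, would be missed roughly a quarter of the time, and one at −1.5 would be wrongly flagged about as often. Children far from −2 would usually be classified correctly, but the near-zero mean only tells us that errors cancel across the group.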